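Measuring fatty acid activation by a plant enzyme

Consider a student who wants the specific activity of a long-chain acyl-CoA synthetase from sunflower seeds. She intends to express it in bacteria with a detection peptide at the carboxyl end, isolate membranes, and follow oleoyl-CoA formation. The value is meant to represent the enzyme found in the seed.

A small tag can have a large effect. Human ACSL6 isoform 2 in E. coli membranes is about ten times less active with a C-terminal S-tag than with N-terminal hexahistidine, though results differ between laboratories and tag identity may matter as well as position. For a plant enzyme, this is a risk to test.

The student should begin with N-terminal hexahistidine and a native carboxyl end, then compare background-subtracted rates per enzyme with those of an active untagged version. If they agree, she keeps the tag. If they differ, she reports the untagged value.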